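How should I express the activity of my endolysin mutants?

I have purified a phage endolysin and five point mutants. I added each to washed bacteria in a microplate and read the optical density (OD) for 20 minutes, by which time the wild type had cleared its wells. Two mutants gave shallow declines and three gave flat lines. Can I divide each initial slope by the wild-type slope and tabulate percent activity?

Best answer: Repeat the plate and read it for at least three hours first. Lysis often follows an S-shaped curve, so a weakened enzyme can show nothing for over an hour, then clear the well quickly and kill about as well as wild type. Your table would give it a zero.

Use equal enzyme concentrations and cells near OD 0.6, with enzyme-free wells alongside. Read every minute, shake briefly every five, and continue past three hours if anything is still falling. Correct for the decline in the enzyme-free wells and fit:

OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]

A1 and A2 are the top and bottom plateaus, t0 is the midpoint, and τ is the width. Replace percent activity with two columns: lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ). If wild type drops at once, give its steepest slope and mark its lag unresolved.

Three hours is a guideline with thin support, so let your slowest mutant set the length of future runs.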